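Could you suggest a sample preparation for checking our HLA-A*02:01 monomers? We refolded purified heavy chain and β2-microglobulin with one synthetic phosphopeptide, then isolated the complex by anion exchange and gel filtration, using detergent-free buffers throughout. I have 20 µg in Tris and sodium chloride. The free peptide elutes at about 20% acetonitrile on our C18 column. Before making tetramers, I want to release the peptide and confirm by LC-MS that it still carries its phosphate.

Acid release followed by standard C18 desalting suits this sample.

C18 becomes a poor choice when HLA complexes come from detergent-lysed cells or tissue. Those samples contain thousands of different ligands, some too hydrophilic to bind, along with detergents and polymers that follow the rest into the spectrometer and weaken their signals. Hydrophilic interaction cleanup helps there. Your complex was assembled from purified components without detergent, and its only ligand is known to bind C18. You also have no enrichment to prepare for, so nuclease treatment and esterification would serve no purpose.

1. Bring 5 µg of monomer, which holds roughly 100 pmol of peptide, to 100 µL in 1% trifluoroacetic acid. Leave it for ten minutes at room temperature to dissociate.

2. Condition a C18 spin tip with 100 µL of 80% acetonitrile, then pass two 100 µL portions of 0.1% trifluoroacetic acid through it.

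3. Apply the acidified sample at low speed, and reapply the flow-through once.

4. Rinse away the buffer salts with two more 100 µL portions of 0.1% trifluoroacetic acid.

5. Collect the peptide in two 50 µL portions of 30% acetonitrile/0.1% trifluoroacetic acid. This comfortably releases your ligand while leaving most of the protein on the tip.

6. Evaporate the solvent, take up the residue in 0.1% formic acid, and dilute it to inject about 100 fmol.

7. Run the sample, a blank, and then the original peptide stock. Compare retention time, precursor mass, and fragments.

Look also for the form that is 79.966 Da lighter. If it is more prominent in the monomer than in the stock, the complex contains a greater share of unphosphorylated peptide. The two forms can ionize differently, so you would need standards of both to report an exact percentage.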